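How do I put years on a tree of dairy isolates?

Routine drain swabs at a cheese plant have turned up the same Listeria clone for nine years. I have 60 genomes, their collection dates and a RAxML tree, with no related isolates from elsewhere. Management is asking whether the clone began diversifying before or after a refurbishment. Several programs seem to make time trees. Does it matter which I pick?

Yes, mainly because they find the root differently. Choose BactDating, treedater or LSD and leave root search enabled, so that rooting and dating happen in one fit. TreeTime and rtt plus node.dating rely on root-to-tip regression, which overlooks the isolates' common history and can start the tree on the wrong branch. Expect diagnostics to reject very roughly one such analysis in three, compared with a few percent for joint fits. Support for those odds is limited to simple simulations, so run DiagnoDating on your result before answering management.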